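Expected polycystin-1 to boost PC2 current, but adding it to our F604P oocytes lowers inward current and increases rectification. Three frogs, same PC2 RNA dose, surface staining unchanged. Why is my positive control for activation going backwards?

Your result is probably real, because F604P and wild type can respond oppositely to PC1, which replaces one PC2 subunit and contributes to the pore. With wild type, PC1 can raise surface expression and current and reduce rectification.

1. Most likely you're forming heteromers that conduct inward current poorly, which fits altered rectification with unchanged staining. Titrate PC1 against fixed F604P, confirm surface PC1, and compare reversal potentials and divalent block. Changed selectivity would support a different pore.

2. The remaining current may include proportionally more endogenous current, exaggerating rectification. Subtract matched controls, include PC1 alone, and balance total RNA with an unrelated transcript.

Use F604P alone as your recording control. To test for a boost, try 90 ng of wild-type PC2 RNA with and without PC1 carrying an Ig kappa signal peptide. Wait seven days, since wild type can look silent earlier. These conditions aren't widely established, so include same-age, water-injected controls.

For a fallback conducting heteromer, try PC1 with PC2 L677A/N681A, using a molar excess of PC1 RNA. Its transcript is over four times longer, so equal masses favour PC2 homomers.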